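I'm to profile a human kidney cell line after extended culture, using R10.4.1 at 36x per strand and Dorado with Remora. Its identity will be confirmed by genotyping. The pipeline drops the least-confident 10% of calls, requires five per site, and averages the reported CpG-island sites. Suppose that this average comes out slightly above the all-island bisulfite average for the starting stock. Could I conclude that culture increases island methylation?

Most people would first worry about a swapped cell line, but the genotyping covers that.

What bothers me is that my average includes only sites that have cleared a fixed bar. If clearing it is harder for one kind of real case, the survivors give a distorted picture. I remember this from bacterial genome screens, where a tight alignment cutoff hides a slightly altered resistance gene and makes its carriers look like noncarriers.

My bar is five confident calls, and my hidden group would be sites that the caller probably finds ambiguous in read after read. The analogy can't tell me which way that pushes. In this kind of pipeline, though, the lost sites appear to be mostly unmethylated. Removing them would raise my average even if culture changed nothing.

So I couldn't draw that conclusion yet. Discarding a tenth of calls can take about 10% of island sites below five at this depth, while mean coverage barely moves. I have to count the loss within islands. I'll record total and passing calls per site, and find the fraction that had five before filtering but not afterwards. I'll also flag survivors that lost more than 10% of their calls. Then I'll inspect the stock's bisulfite values for lost, flagged and unflagged sites separately, which should show whether unmethylated sites went missing. Finally, since nanopore and bisulfite values can differ slightly even on the same DNA, I'll run the starting stock through the same nanopore pipeline, compare identical sites with and without the flagged ones, and report island dropout beside the result.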